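Does a label that works in resting cells still work after an upheaval? In healthy zebrafish retina, a fluorescent macrophage reporter marks essentially every immune cell. Soon after injury, many apparent macrophages lack it, possibly because newcomers express it slowly or activated cells reduce it. Accuracy at baseline does not guarantee accuracy after disturbance.

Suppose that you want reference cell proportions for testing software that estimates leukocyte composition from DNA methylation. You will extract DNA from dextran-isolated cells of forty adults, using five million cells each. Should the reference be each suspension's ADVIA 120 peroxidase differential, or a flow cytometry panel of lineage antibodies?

Here too, a label trusted in untouched material would be read after a disturbance.

| Retina | Leukocyte suspension |
|---|---|
| Injury | Isolation |
| Reporter signal | Myeloperoxidase staining |
| Macrophages missed | Neutrophils misnamed |
| Broader antibody stain | Lineage antibodies |

The pattern matches, although the mechanisms need not. With the analyser as your reference, accurate software would seem to overestimate neutrophils and underestimate monocytes, and you might tune it to reproduce the error.

Use the antibody panel. In blood preparations the cause is known: even mild dextran sedimentation makes neutrophils release myeloperoxidase, and some then land in the analyser's monocyte gate. Measure the total on its unaffected nuclear baso channel, and divide five million by that concentration to find the volume for extraction. Stain another aliquot of the same suspension for flow cytometry, and test the software against those fractions.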